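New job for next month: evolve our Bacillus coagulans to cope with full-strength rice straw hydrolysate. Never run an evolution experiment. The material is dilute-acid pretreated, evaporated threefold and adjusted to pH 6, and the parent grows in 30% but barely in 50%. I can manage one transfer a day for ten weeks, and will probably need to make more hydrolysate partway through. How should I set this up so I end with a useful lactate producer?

Run four to six independent lines by serial transfer, and judge them on lactate as well as growth. Use your production conditions, typically 50 °C with little aeration, and keep nutrients constant and as lean as the process will be. Buffer with calcium carbonate so that you aren't mainly selecting for acid tolerance.

If possible, make all the hydrolysate now, pool it and freeze aliquots. Six 10 mL lines need under five liters, so allow about seven with testing. Otherwise, compare batches for sugars, acetate, furans and parent growth, and blend old into new over several transfers.

Start at 30 to 35%, transferring 5 to 10% daily, which gives roughly 230 to 300 generations. Raise the strength by five to ten percentage points once growth and lactate hold steady for three transfers. If a line struggles, wait another day or step back, always keeping the previous culture. Color and carbonate distort OD, so dissolve the carbonate in dilute acid and use matched blanks. Freeze glycerol stocks and streak for purity weekly, and carry an uninoculated control.

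Reserve the last two weeks for testing, if ten is your total. Isolate about ten colonies per line, passage them without hydrolysate, then retest to confirm that tolerance is inherited. Compare the best with the parent under pH control, on a fresh batch, for titer, yield, productivity, xylose use and optical purity. If progress stalls, overliming or activated carbon can close the gap.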